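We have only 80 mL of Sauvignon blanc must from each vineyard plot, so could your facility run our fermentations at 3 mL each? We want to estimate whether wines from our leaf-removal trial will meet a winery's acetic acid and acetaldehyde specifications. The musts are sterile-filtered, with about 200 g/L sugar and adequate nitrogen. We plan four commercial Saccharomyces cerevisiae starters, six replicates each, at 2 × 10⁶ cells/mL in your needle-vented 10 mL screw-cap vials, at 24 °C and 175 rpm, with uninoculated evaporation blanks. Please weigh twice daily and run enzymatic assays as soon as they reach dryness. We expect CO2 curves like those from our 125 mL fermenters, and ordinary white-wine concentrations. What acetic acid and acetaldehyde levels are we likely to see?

Let's see what shrinking to 3 mL does. Each vial holds 0.6 g of sugar, giving about 0.28 g of CO2, or 150 mL. That's easy to weigh, and the blanks cover evaporation. With adequate nitrogen and that inoculum, I'd expect fairly familiar curves.

But there's also 7 mL of air above the must. That holds about 2 mg of oxygen, or over 600 mg per litre of must, whereas air-saturated must holds about 8. It won't all dissolve, but shaking will keep replacing what the yeast consume until CO2 flushes the headspace.

Does that flushing protect the wine afterwards? At peak fermentation, with tens of millilitres leaving daily, it largely should. But a needle, say 0.5 mm wide inside and 3 cm long, can admit a few milligrams of oxygen a day by diffusion once the outflow fades. That fading begins before dryness, so prompt assays won't entirely avoid it.

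Would that move your two compounds? Oxygen lets yeast oxidize ethanol to acetaldehyde and on to acetate. Just 0.1 mg used for the first step would add roughly 90 mg/L of acetaldehyde, as much as an ordinary white wine contains altogether. Some will evaporate, but we can't count on that to cancel the gain, and uninoculated blanks won't reveal either process. Acetic acid is less predictable, since a little oxygen can lower it while sustained aeration tends to raise it.

So against ordinary values of roughly 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid, I'd expect both to run high. Acetaldehyde could reach hundreds of mg/L, and acetic acid might approach or exceed 1 g/L, though those are only rough expectations, and not every lab sees this rise in small shaken vials. A plot could fail specification because of the vial, even with a normal CO2 curve.

Your 24 vials already use 72 mL, so larger volumes would cost replicates. Let's keep 3 mL, but flush the headspaces with nitrogen and replace the open needles with one-way valves. Before using the plot samples, we'll compare that arrangement with your 125 mL fermenters under airlocks on a spare must, and proceed once both compounds agree.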